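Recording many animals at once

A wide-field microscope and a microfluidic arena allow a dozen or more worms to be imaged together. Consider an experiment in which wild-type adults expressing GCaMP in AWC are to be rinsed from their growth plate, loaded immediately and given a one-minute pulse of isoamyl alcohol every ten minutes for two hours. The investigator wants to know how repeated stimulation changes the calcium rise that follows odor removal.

The AWC response to the end of a one-minute pulse depends on recent feeding. Adults just removed from bacteria show no evident rise, whereas those kept for a time without food do. Nutritional state may set the neuron's responsiveness, or the smell of the bacteria may adapt it. In an arena, pulse number and time without food advance together, so a response that emerges late could be mistaken for sensitization.

The feeding effect varies among laboratories, and should first be tested in the arena itself. In a single session, compare first-pulse responses from about ten freshly fed adults with those from similar groups held on unseeded plates for several different periods. If holding helps, adopt a period that gives dependable responses. Log the time from leaving the lawn to each pulse, including loading and settling.

For the main experiment, give every group the same preparation. Stimulate one group throughout, and leave a second in flowing buffer until the final pulse. Judge the effect of repetition from that final pulse, when both groups have been without food equally long.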